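A mouse lymph node can be crowded with divided T cells even while regulatory cells suppress the response. The responders are probably being detained, whereas those in control animals move on, so one day's count can reverse the verdict.

Macrophage counts in an inflamed mouse abdomen can likewise look normal despite defective migration, possibly because entry and exit slow together. Occupancy alone cannot tell you how easily a boundary is crossed.

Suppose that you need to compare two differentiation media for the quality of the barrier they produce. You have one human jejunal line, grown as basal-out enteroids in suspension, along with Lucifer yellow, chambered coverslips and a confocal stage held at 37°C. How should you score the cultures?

Here the occupant is dye, and tight junctions detain it. These enteroids can move Lucifer yellow into their lumens, probably using apical BCRP, so calling bright lumens leaky could favour the worse medium. Test exit directly.

1. Pilot loading in both media, because other labs' results are mixed. Continue if dye accumulates.
2. Preload with 100 µM dye at 37°C until the signal levels off, trying 30 minutes first.
3. Track about 40 enteroids for 90 minutes with calcium present, dividing each lumen-to-bath ratio by its starting value.
4. Add EDTA in excess of divalent cations and reimage after 30 minutes.
5. Score as intact those that load, retain and release. List nonloaders separately, since they may be leaky or transport weakly.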